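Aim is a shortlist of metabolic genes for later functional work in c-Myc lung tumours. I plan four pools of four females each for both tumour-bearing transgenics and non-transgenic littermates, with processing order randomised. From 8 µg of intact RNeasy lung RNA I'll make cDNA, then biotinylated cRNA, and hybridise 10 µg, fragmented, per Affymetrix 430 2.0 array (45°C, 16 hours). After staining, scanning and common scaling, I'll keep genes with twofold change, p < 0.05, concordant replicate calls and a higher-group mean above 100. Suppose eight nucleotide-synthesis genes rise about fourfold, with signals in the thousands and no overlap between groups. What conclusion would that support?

The eight genes comfortably clear the fold-change and intensity filters. Signals in the thousands are well above background, where ratios are stable, and complete separation of four independent pools per group means that no single odd pool is driving the result.

Could labelling, hybridisation or signal noise have produced the rise? That would need a roughly fourfold error that followed genotype across the arrays. Probe affinity and amplification bias are largely specific to each sequence, so they act on both groups alike and mostly cancel when a gene is compared with itself. The RNA is intact, inputs and scaling are common, and randomised processing guards against batch tracking genotype. Remaining technical scatter at these intensities is roughly tens of percent, and any saturation would shrink the difference. The platform is therefore not a credible explanation.

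Testing about 45,000 probe sets will give some chance hits at p < 0.05, but chance is very unlikely to give eight large, consistent increases within one pathway. The pattern also fits c-Myc's established role in driving nucleotide production for growth and proliferation.

The result would support a real, coordinated increase of about fourfold in these nucleotide-synthesis transcripts in tumour-bearing c-Myc lungs relative to littermate lungs. All eight belong on the shortlist, and the planned functional work can test whether the tumours depend on them.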